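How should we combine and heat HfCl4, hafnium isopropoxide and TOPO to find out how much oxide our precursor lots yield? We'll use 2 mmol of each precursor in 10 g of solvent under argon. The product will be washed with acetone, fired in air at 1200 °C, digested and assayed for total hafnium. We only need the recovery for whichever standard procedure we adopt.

Choosing a heating route can also mean choosing a crystal form, because nuclei that arise during warming may grow differently from those formed at full temperature. That is probably why your mixture gives monoclinic rods on a gradual ramp, whereas adding the solids to TOPO at 340–390 °C gives tetragonal dots.

The difference matters only if the original phase or shape survives to be used or measured. Firing and digestion will erase both, and your assay counts hafnium whatever crystal it came from.

Use the ordinary ramp, then. Add the precursors to degassed TOPO at 180 °C, heat at 5 °C/min to 340 °C, and hold for two hours. Cool to about 80 °C, wash, and treat every lot alike.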